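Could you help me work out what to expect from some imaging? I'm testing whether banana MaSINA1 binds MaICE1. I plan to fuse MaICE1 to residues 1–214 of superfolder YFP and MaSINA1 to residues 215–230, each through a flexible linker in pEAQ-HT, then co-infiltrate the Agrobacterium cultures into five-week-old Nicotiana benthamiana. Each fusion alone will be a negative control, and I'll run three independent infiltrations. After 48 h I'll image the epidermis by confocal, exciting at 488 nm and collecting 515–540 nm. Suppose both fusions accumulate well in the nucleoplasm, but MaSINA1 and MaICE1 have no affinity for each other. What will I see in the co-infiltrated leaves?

Let's imagine we get bright nuclei, both single-fusion controls are dark, and we wrongly announce binding. Which step escaped the controls? Each fragment is dark alone, so we never tested whether the two can assemble without help.

Now we look at where the cut falls. Residues 1–214 contain the first ten strands of the barrel, and residues 215–230 supply the eleventh. In a superfolder background, this is the split used for self-complementing tags: the short strand slots into the large fragment, and the chromophore matures without any interacting partners. Could that background be too weak to matter? That is unlikely, because pEAQ-HT drives high expression, both fusions share the nucleoplasm, and assembly is essentially irreversible, so signal builds over the 48 hours.

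We should therefore expect clear yellow nuclear fluorescence in co-transformed cells, with dark single-fusion controls, in all three infiltrations, even though MaSINA1 and MaICE1 have no affinity. It will show only that the fusions reach the same compartment. To test binding, we could use FRET-FLIM or co-immunoprecipitation, or a conventional BiFC split near residue 155, in each case comparing against an unrelated nuclear protein or an interface mutant expressed at a similar level.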